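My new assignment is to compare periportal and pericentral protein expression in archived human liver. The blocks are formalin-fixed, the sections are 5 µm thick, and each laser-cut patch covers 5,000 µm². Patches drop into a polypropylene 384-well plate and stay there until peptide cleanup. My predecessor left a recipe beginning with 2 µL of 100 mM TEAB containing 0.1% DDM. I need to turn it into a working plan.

Tiny tissue patches contain so little protein that the surface they touch can decide how much reaches the instrument. In a droplet hanging from Teflon, contact is slight and adsorption is probably low. There, DDM tends to reduce identifications, and I would start with 13 µL of plain 25 mM TEAB. My patches, however, remain in polypropylene wells. Wall losses are a real concern and there is no suspended drop to support, so the DDM stays.

1. I will distribute both liver zones across the plate, reserving wells for reagent blanks and bare membrane. Background alone can produce hundreds of identifications.
2. After collection, I will centrifuge the plate and inspect the wells for tissue.
3. I will add the inherited 2 µL of buffer with DDM, seal firmly and spin again.
4. I will reverse crosslinks in a thermal cycler with a heated lid, typically for an hour at 95 °C. A trial with buffer alone will show whether the seal prevents drying.
5. Once the plate has cooled and been spun, I will add trypsin/Lys-C and digest at 37 °C, keeping my predecessor's dose and timing. Staying in one well avoids transfer losses.
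6. I will acidify, desalt on conditioned C18 tips and run the samples in random order.
7. I will set fixed cysteine alkylation only if the full recipe includes an alkylating step.

Detergent results are mixed from one laboratory to another, so a short check on surplus liver is worthwhile. I will take at least five matched patches with DDM and as many without, keep their searches apart, and look at protein numbers, coefficients of variation and missed cleavages. Unless that gives me a clear reason to change, the zonation samples will go through with detergent as planned.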